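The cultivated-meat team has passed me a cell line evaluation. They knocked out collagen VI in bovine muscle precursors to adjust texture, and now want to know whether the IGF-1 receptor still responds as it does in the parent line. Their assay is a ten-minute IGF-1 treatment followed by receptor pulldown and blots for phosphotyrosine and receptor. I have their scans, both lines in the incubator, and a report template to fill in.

These scans can't tell me how much receptor IGF-1 could reach. Without the collagen, that amount might change even at normal expression, and a smaller, more responsive pool could pass as unchanged. I'll rerun the assay alongside ligand-free dishes, tagging their surfaces with impermeant biotin and isolating the tagged proteins. That gives surface receptor S, normalized to a stable surface protein, while the input gives total T. With induced phospho/total as R, and the parent set to one in each replicate, phosphorylation per surface receptor is R × T/S. My report gets that value, R and S.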